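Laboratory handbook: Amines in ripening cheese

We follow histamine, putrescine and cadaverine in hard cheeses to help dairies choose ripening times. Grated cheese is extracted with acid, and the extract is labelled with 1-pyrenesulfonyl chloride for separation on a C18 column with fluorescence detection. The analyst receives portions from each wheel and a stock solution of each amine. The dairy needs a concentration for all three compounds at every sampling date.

Histamine carrying two pyrene labels can appear as three fluorescent peaks several minutes apart, whereas each linear polyamine appears once. The three have the same mass and are probably isomers, so they can occur even when labelling is complete. Steps 3 to 5 matter most.

1. Label at about pH 9.6 and 60 °C for 15 minutes with a few hundredfold excess of reagent, then quench with proline. Watch the pH, because signal drops at 10 and above.

2. Set excitation to 350 nm and emission near 486 nm. This selects the excimer emission of products with several pyrenes, including histamine's.

3. Inject each amine separately at several levels, alongside a reagent blank, and inspect the full run. Accept peaks that rise with concentration and show excimer emission. Histamine's two early peaks are easily mistaken for impurities. Where possible, confirm m/z near 640, since a product lacking one label lies 264 lower. The pattern has had little validation, so record the count and retention times on our own column.

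4. Tune the gradient to give a resolution of at least 1.5 between cadaverine and the histamine peak just after it. Otherwise, part of the histamine is counted as cadaverine.

5. Add together all confirmed histamine areas, for calibrants and cheeses alike. Even the total is several times weaker than the putrescine response. A single peak is weaker still, and its share may vary.

6. Compare the calibration slope in spiked cheese with that in pure solution, because the matrix can reduce each amine's response differently. An internal standard such as 1,7-diaminoheptane cannot be assumed to compensate. If the slopes differ, spike portions before extraction, plot area against added concentration, and divide the intercept by the slope.

7. Measure recovery with separately spiked portions and report it, because histamine can read low even after calibration in matrix.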